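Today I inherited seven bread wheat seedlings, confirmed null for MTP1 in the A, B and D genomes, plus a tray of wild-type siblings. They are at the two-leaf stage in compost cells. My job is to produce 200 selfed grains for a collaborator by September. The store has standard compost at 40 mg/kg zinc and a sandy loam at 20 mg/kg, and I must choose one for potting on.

Neither will do. These plants have lost the zinc buffer in their nodes, so I should expect the compost to cause both male and female sterility. The loam is tempting, but would probably give me tall plants with barren ears.

I will wash the roots completely bare today and pot into half sand, half perlite. Every Monday, Wednesday and Friday until harvest, they will get balanced nutrients with ZnSO₄ cut to 0.005 µM. Support for this comes from just one cultivar, so I will grow the siblings likewise and check before anthesis that iodine turns the pollen black.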